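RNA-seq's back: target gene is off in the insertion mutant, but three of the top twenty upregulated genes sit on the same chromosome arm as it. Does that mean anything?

Possibly, but three in twenty is about what chance gives you. If this is Arabidopsis, a long arm carries roughly an eighth of the genes, so you'd expect two or three. Their distance from the insertion matters much more, so look up the coordinates and plot fold change along the chromosome for all expressed genes.

If the three are megabases apart and their neighbours are unchanged, carry on with your analysis. If they cluster, consider these causes:

1. The insert is activating nearby genes. This is likeliest within a few tens of kilobases, especially if it carries a 35S promoter or enhancer. Check in IGV for reads running outward from the insertion.
2. The insertion came with a duplication. A continuous block of genes at about twice wild-type expression suggests this, and qPCR on genomic DNA will test it. Use the seed lot you grew for RNA-seq, since relatives with the same insertion can differ in whether they carry a duplication.
3. The linked region comes from a different background than your control. Look for a patch of SNPs in your reads, and use wild-type siblings as controls if you find one.

Before building a story on any of the three, measure them by RT-qPCR in an independent allele or a complemented line. A real response to losing your gene should recur in the second allele and disappear with complementation. Backcrossing is less useful, because tightly linked changes travel with the insertion.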